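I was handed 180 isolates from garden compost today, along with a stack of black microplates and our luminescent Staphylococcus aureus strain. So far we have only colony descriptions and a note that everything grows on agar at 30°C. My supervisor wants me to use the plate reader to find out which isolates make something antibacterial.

My instinct is to pour the reporter over them in agar, but that would pin some cells against the wall. Hydrophobic antibiotics seem to travel poorly through agar, so those cells could keep shining around a dead center. The reader adds everything together, and even 1% of normal light is far above background. I could lose excellent producers. I will use broth, even if it is dimmer.

First I will grow the isolates in triplicate on 100 µL of agar per well for seven days at 30°C in high humidity, keeping a reporter-free replica for recovery.

On assay day I will subculture the overnight reporter 1:100 in LB at 37°C to an OD600 of 0.4, adjust it to 5 × 10^7 CFU/mL, dilute it 1:100 into nutrient broth, and add 100 µL per well. I need reporter-only wells, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer. The plates go back to 30°C, humidified, for readings at 24 and 48 hours.

What counts as a hit? Mere competitors can lower the light, so I will accept only readings at or below the blank mean plus four blank standard deviations. Loosening that would mostly admit fast-growing nonproducers. The approach has not been widely validated, so my known strains must fall on the correct sides.

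I also want Z′ above 0.5, where Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean). I will image a plate for rims and serially dilute the reporter to learn how many living cells can still look dark.

Finally, I will treat inconsistent, borderline hits cautiously, check for strong acidification, and test candidates for inhibition zones. Where no zone appears, extracts tested in broth can help separate competition from poor diffusion. My report will give yes-or-no calls and say that weak producers may have escaped.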